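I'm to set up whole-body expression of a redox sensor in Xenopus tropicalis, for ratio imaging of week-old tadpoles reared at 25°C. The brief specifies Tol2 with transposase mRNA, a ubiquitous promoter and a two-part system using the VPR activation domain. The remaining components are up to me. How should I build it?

Whatever activator I choose will be present across the body all week. With that much exposure, even the part that merely recognises DNA may affect health, however good the early signal looks. If I grab Gal4 by habit, I might lose the bright tadpoles and measure redox state in sick ones.

In zebrafish, 15 pg of ubiquitous Tol2 Gal4-VPR plasmid kills practically all embryos, while most tolerate QF-VPR. The cause is unknown, so for frogs this is only a suspicion. I'll make QF-VPR my first candidate and compare it with Gal4-VPR, starting at 1, 3, 7.5 and 15 pg with transposase. I'll include transposase-only and frameshifted-driver controls, and score health and signal for the full week. If hardly any healthy, bright tadpoles remain, I'll change the driver or make it inducible before injecting more.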